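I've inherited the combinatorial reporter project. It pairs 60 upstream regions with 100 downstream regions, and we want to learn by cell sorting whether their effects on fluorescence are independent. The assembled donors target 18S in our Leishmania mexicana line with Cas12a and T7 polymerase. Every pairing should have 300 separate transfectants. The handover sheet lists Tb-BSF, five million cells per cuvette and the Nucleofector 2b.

I have to cover pairings, so my target is 6,000 × 300, or 1.8 million founders. The inherited recipe should give only a few thousand per pulse, even with cutting. That would mean hundreds of cuvettes.

My biggest efficiency gain is to keep Cas12a and switch to the Lonza Basic Parasite Nucleofector kit, worth roughly 20-fold with the program unchanged. I can also load 10⁸ cells. At about 1%, I need 1.8×10⁶ ÷ (10⁸ × 0.01), which rounds up to two cuvettes. I'll order four.

Each gets washed cells in 100 µL of kit reagent, plus 10 µg of linearized donor and 10 µg of validated crRNA template, heat-sterilized together in 20 µL. I'll pulse once on X-001, using the supplied cuvette, since the benefit may not come from the reagent alone.

That 1% is thinly documented, so a pilot comes first. I'll plate limiting dilutions before appreciable growth, divide −ln(fraction of empty wells) by input cells per well, and resize the experiment. Sequencing against the plasmid pool will show whether pairings went missing.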